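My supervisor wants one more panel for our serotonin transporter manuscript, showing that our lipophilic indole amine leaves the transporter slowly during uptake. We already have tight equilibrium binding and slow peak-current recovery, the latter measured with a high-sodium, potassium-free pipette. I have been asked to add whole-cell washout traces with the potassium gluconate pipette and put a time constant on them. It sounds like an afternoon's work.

On reflection, neither existing measurement can vouch for a slow washout. Binding is an equilibrium property, and potassium-free recovery reports dissociation in exchange mode. A compound can be slow there yet keep pace with serotonin during forward cycling.

A long tail might simply be amine that soaked into the cell, drifting out and binding again. I should start at bath pH 5.5, where far less is uncharged, and run serotonin there too. Even then, rinsing with buffer leaves returning transporters free to catch escaping amine.

The deciding experiment is thus a five-second application at −60 mV, at five to ten times Km, followed immediately by 100 µM cocaine at the same pH. I need exchange within 100 ms and single-exponential fits for both substrates. If both give roughly 3 s⁻¹, our whole effect is gone, and I am timing the potassium-dependent return step. Only a surviving lag would support slow release or a slow conformational change.

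Labs have had mixed outcomes with this, so I will test it with interleaved buffer controls.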